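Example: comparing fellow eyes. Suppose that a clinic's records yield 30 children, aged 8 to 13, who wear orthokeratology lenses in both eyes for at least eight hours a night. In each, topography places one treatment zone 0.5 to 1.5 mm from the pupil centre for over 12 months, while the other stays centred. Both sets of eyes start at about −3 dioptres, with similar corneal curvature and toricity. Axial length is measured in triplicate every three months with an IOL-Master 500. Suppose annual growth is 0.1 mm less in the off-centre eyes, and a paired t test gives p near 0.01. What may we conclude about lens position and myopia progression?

Nobody assigned which lens would sit off centre, and decentration tends to accompany particular corneal shapes. If those eyes had also started with different myopia or toricity, they might have grown differently wherever the lens sat. Here, however, starting refraction, curvature and toricity are similar, so these offer no credible explanation for a gap of 0.1 mm a year. Comparing fellow eyes also holds age, genetics, near work and outdoor time constant, and both eyes wear lenses overnight.

The difference is measurable, since optical biometry repeats to roughly 0.02 to 0.03 mm and there are repeated visits for 30 pairs. The paired test suits the design, and its p value implies a 95% confidence interval of roughly 0.03 to 0.17 mm a year.

We may conclude that, in these children, moderate decentration is associated with slower axial growth, equivalent to roughly a quarter of a dioptre less progression annually. This supports a real effect of lens position, plausibly through altered retinal defocus, although recommending deliberate decentration would require a prospective trial.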